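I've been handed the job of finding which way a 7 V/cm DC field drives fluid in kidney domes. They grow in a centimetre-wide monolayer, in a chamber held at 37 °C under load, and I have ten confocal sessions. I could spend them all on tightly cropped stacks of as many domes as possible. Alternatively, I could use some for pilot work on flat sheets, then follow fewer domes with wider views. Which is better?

Joule heating comes to mind first, but the temperature is controlled with current flowing. More important is that each object I'm measuring is joined to a much larger one, which gets stimulated too. If the larger one moves, it can deform or empty the smaller, and a close-up will make that look like a local response. Averaging won't remove an error that all the samples share.

Here the monolayer will migrate along the field, probably making the domes fail at their rims. The first plan would give me plenty of shrinking domes. Since their basal sides face inward, I would confidently report basal-to-apical transport, and have the sign wrong.

Domes inflate when that migration is stalled, which suggests that the field fills a lumen whichever surface borders it. So I'll take the second route, and use the flat sheets to find the LY294002 concentration that inhibits PI3K just enough to stop them. It should be near 25 µM. I mustn't add extra for safety, because 50 µM reverses the movement.

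Then I'll remove the stencils, preincubate for an hour and perfuse at that dose, running field and sham with and without inhibitor. Stalling can be patchy, so I'll use the wide views to measure velocity around every dome. I'll fix the cutoff from sham motion before opening the volume data, list migrating domes separately, and take the direction of transport from stationary domes compared with drug-treated shams.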